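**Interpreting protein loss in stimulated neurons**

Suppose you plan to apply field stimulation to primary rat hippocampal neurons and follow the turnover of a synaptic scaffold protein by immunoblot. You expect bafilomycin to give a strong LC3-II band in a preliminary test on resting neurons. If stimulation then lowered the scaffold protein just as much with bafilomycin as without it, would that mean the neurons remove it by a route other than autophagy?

**Meaning.** That result alone would leave the route undecided. The preliminary test shows only that the drug works at rest. In SH-SY5Y cells given bafilomycin, electrical stimulation can reduce LC3-II to approximately vehicle level, probably by weakening the block. This should not be assumed to happen in neurons, but it is a risk to check before you exclude autophagy.

**Check.**

1. Divide one neuronal preparation among vehicle with sham, bafilomycin with sham, vehicle with stimulation and bafilomycin with stimulation. Include any construct that the real experiment uses.
2. Give the sham cultures the same electrodes and handling, without current.
3. Use your intended stimulation settings at the end of the drug exposure, for example during the last two of six hours. Do not move the neurons into drug-free medium.
4. Collect all cultures as soon as stimulation finishes, in case markers accumulate again afterwards.
5. Blot for the scaffold protein and LC3-II. Staining for p62 or LAMP-1 is a poor substitute because it can fall only modestly.
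6. Work out how far bafilomycin raises LC3-II above the matching vehicle under sham, and then under stimulation. Your interpretation rests on comparing those two increases.

**Action.**

- If there is no clear increase under sham, correct the drug or assay before going further.
- If the increase is clearly smaller under stimulation, keep autophagy as a candidate. Exclude damage to the neurons, then try a different dose and, after that, another means of blocking autophagy. The check itself fixes nothing and these changes may not either, so repeat it after each one.
- If bafilomycin abolishes the protein loss on repeating the experiment, accept lysosomal involvement.
- If the increase is clear and at least as large under stimulation, and the scaffold protein still falls, report the loss as evidence against autophagy.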